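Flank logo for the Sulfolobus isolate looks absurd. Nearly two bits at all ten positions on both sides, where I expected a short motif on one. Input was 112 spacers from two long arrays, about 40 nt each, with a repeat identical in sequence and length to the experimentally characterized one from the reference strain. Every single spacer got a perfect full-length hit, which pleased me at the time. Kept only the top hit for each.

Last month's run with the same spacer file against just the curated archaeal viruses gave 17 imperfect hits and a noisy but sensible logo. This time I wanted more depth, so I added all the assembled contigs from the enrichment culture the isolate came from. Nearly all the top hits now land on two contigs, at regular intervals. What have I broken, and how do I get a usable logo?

Your spacers are almost certainly matching their own arrays. The enrichment assembly contains your isolate or a close relative, and those perfect matches displaced the real protospacers when you kept only the top hit. Every spacer sits between repeats, so your logo shows the repeat ends.

To confirm, compare the left consensus with the last ten bases of your repeat and the right with the first ten, allowing for reverse complements. Then rebuild it as follows.

1. Mask arrays in all contigs using CRISPRCasFinder or MinCED, plus a direct search with your repeat to catch fragments. Masking is better than dropping the two contigs, which may also carry integrated elements with real targets.

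2. Rerun the search with BLASTn at word size 7. Start by accepting up to four or five mismatches across the whole spacer, and use shuffled spacers to check for chance matches before loosening that.

3. Discard hits with repeat-like flanks before choosing the best one. Keep other perfect matches, since they may be viruses from your culture.

4. Extend partial alignments to the full spacer length before taking the ten flanking bases, because clipped ends shift the motif and blur it.

5. Orient both arrays using the characterized reference repeat, and extract flanks on the strand that reads the same as the spacer. Keep one protospacer per spacer so that abundant viruses do not dominate.

Expect far fewer than 112 hits and, for a type I-A system, a short motif on the 5′ side with little elsewhere. Last month's 17 hits are a useful positive control and should reappear under the same thresholds, although the larger database will raise their E-values.

If depth is still poor, add Sulfolobales plasmids and hot spring viral sequences from IMG/VR, or pool spacers from relatives with the same repeat and Cas subtype. A few dozen independent protospacers will often give a clear logo.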